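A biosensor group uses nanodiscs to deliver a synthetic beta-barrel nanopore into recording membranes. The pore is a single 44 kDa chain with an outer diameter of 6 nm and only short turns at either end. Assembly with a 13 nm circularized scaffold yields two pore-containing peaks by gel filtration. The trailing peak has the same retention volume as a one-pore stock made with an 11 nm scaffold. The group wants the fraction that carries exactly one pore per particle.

Question 1. What happens to one of these discs if it takes in two pores instead of one?

Answer. It holds less lipid, because its circumference cannot grow. The bilayer is about 13 − 2 = 11 nm wide, whereas two pores abreast need 12 nm, so the disc must become oval. The number of lipids is N = 2(A − nP)/a, where A is the area within the belt (95 nm²), n is the pore count, P is the footprint including the lumen (28 nm²), and a is the area per lipid (0.6 nm²). One pore leaves roughly 220 lipids. Two leave roughly 130, and the oval shape reduces this further. More than 60 kDa of lipid is exchanged for 44 kDa of protein.

Question 2. Which peak is the better candidate for single pores, and does the 11 nm stock help?

Answer. The leading peak is the better candidate. The habit of giving it more copies assumes that each copy enlarges the particle. Here the extra pore removes much of the lipid and adds almost nothing above or below the bilayer, so pairs may well trail. The stock cannot identify them, because a lipid-poor pair can share a retention volume with one pore in a smaller ring. The familiar order would be more plausible with bulky soluble domains, spacious or expandable discs, or aggregates.

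Question 3. How should the group test its choice?

Answer. Direct evidence for the reversal is narrow and the lipid explanation is an inference, so they should collect the peaks separately and count pores in cryo-EM class averages of each. They should cross-check by calibrated densitometry, using n = 2 × (moles of pore/moles of scaffold). Weighing whole particles may be inconclusive, since lost lipid offsets added protein. They should also inspect the 11 nm stock for its actual diameter, lipid content and pore shape. Discs can be smaller than their nominal size, and a tight belt may alter the protein's conformation.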